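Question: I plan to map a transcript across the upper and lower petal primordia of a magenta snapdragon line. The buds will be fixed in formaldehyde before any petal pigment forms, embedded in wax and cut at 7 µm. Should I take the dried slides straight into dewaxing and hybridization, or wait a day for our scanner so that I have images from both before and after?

Best answer: An extra round of imaging is worthwhile when the next step could destroy something that has unexpectedly lasted so far. Plentiful signals often do last, since only a little needs to remain. Some bacterial capsules, for instance, still bind antiserum after formalin treatment that might be expected to ruin them.

In older snapdragon petals, magenta and yellow patterns can survive embedding and then disappear during dewaxing and hybridization. Those sections should be photographed in wax, so that colour and expression can be compared in the same slice.

However, pigment has to be present at fixation to be retained, and your primordia won't have made any. Go straight into dewaxing, hybridize with your usual sense control, and photograph the developed slides, identifying the petals by their position in the bud.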